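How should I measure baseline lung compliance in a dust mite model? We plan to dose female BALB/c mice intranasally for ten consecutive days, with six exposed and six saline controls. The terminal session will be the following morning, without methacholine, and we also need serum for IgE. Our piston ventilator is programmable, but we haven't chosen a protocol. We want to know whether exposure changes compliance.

Best answer: You're treating the slope of a curve as though it were a single number. Whenever a response is curved and depends on its history, the slope depends on where you begin and how far you go. Two protocols can then report a quantity under the same name while differing enormously in what they detect.

For your mice, the convenient protocols begin at a set pressure, with whatever air each lung happens to contain. That probably obscures the difference between groups, and with six apiece you would most likely conclude that exposure does nothing.

In this model, expect a deficit of about 3% by oscillometry, 6% by a partial pressure–volume loop, and 35% by a full-range loop from degassed lungs. Only the last suits your numbers, since it needs three or four mice per group, so make it your primary outcome.

Run any smaller maneuvers first, because degassing is terminal. Under deep anesthesia, give pure oxygen for about five minutes, then occlude the airway for about five more. Inflate slowly to 40 cmH₂O and deflate to −10, checking for leaks and incomplete degassing. Calculate ΔV/ΔP on the deflation limb at around 3–7 cmH₂O, keeping one window for every mouse. Label each value with its maneuver, and don't describe a null from the smaller ones as normal compliance.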